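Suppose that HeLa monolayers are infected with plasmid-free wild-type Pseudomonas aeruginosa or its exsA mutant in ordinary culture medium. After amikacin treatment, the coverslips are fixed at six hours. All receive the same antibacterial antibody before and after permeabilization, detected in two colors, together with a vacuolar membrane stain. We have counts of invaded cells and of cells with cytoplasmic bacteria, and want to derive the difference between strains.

Each invaded cell either shows spread or does not, so k positive cells among n estimate its probability as p = k/n. This reflects natural behavior provided that labeling leaves behavior unchanged.

That condition can fail when arabinose induces plasmid-borne GFP during infection. Secretion and spread can fall in wild type while the mutant stays vacuolar, shrinking the difference.

Here the bacteria carry no plasmid and are labeled after fixation, when their positions are already set. Identical staining is therefore appropriate. Calculate p(wild type) − p(mutant) for each independent infection, and average those differences.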